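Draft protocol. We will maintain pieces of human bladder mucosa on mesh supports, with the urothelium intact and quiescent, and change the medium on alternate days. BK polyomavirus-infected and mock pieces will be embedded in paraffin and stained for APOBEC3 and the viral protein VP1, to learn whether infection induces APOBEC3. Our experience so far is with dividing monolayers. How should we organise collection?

Comments. Each piece gives one snapshot of resting cells, while your expectations come from growing ones. A process still under way at sampling is easily entered as a failure. Yeast that have stopped growing, for instance, take hours to deliver a dye to their vacuole, for unknown reasons, and the customary half-hour wait leaves it in transit.

A monolayer schedule could likewise make bladder seem unresponsive. In ureter, APOBEC3 accompanies late cell damage, mostly in virus-negative cells beside those being extruded. It is widespread at day 21, yet can be nearly absent at day 14 despite abundant viral protein. A similar lag in bladder is only a suspicion, so test it:

1. Fix infected and mock pieces at about day 21, adding day 14 and a later harvest if tissue allows.
2. Search several section levels for VP1-positive cells leaving the surface.
3. Score infected cells, neighbours and distant cells separately.
4. If VP1 appears without extrusion or APOBEC3, fix later, provided mocks stay healthy.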